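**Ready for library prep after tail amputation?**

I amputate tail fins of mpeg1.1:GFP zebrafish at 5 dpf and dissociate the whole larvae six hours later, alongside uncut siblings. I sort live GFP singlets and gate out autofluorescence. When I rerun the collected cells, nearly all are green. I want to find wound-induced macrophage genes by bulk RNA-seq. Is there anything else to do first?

**Best answer**

Yes, establish what those cells are. Even at 5 dpf, metaphocytes, dendritic-like cells, NK-like cells and some neutrophils transcribe *mpeg1.1*. Their GFP is real, so they pass both your gate and your rerun. If amputation changes their abundance, their genes will look regulated in macrophages.

Cross in a red *mfap4* reporter and, ideally, a neutrophil reporter in a third color. Using nontransgenic, single-color and fluorescence-minus-one controls, collect live green-and-red singlets without the neutrophil label.

This remedy is reasoned but unproven, so pilot it. Compare double-positive, GFP-only and total GFP cells by qPCR for *epcam* and *cldnh* (metaphocytes), *flt3* and *spock3* (dendritic-like), *eomesa* and *gata3* (NK-like), *mpx* and *lyz* (neutrophils), and *col1a2* (an unidentified population). All should drop in double positives. Watch the dendritic-like markers, since those cells might share your second reporter.

Count remaining contaminants by in situ hybridization, check whether macrophages were left in the GFP-only fraction, and then lock the gates. If validation fails, switch to single-cell sequencing or call your libraries "mpeg1.1-positive cells."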